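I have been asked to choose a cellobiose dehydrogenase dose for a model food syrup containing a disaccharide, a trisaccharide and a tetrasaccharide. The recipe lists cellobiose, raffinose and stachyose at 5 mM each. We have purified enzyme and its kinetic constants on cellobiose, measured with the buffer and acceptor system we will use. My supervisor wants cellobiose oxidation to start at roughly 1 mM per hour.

The first thing to do is count the sugars that this enzyme can actually oxidize. It acts at a free reducing end. Cellobiose has one, whereas raffinose and stachyose are nonreducing, so my syrup contains just one substrate.

I would need more than constants if the other two were cellotriose and cellotetraose. When oxidizable chains share a dehydrogenase, the longer ones may be consumed sooner than their separate kcat/KM values suggest. The evidence for that is narrow, but it would be enough to make me follow every sugar and acid in the blend at partial conversion. With only cellobiose reacting, I have no order of consumption to establish.

Ordinary Michaelis–Menten dosing will therefore do. I will use [E] = v(KM + [S])/(kcat[S]), with v at 1 mM per hour, [S] at 5 mM, KM in mM and kcat converted to reciprocal hours. The other 10 mM of sugar stays out of the calculation. Then I will start the batch and check cellobionic acid formation as we normally do.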